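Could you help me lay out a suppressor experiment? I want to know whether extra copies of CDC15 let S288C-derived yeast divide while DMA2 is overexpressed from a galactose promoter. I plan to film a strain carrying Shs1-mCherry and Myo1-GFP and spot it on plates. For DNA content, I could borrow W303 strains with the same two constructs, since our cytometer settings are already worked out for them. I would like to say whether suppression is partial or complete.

Most people would borrow the W303 set and put its histograms beside the movies. That risks describing a recovery the filmed cells never make. In W303 overexpressing DMA2, TEM1-Q79L restores septin loss and growth whether BUD4 is truncated or repaired, but fully restores division by cytometry only with the native truncation. This is not established for your suppressor or background, so just take the inexpensive precaution of matching strains.

1. Use your imaging strain for every assay. Pair it with wild-type and DMA2-only controls from the same background, and confirm that all three have the same BUD4 allele.

2. Induce for about 90 minutes, then image both markers at 30 °C, taking a frame every 2 minutes for 2 hours. Record septin disappearance and ring constriction as separate outcomes.

3. Spot the three strains on inducing and noninducing plates. Keep growth as its own result, since colonies can form despite poor division in the first cycle.

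4. Grow the same strains in raffinose and arrest them in G1. Add galactose to 1% half an hour before releasing them into raffinose plus galactose at 30 °C.

5. Sample for DNA content through the cycle, watching for the 1C peak to come back after replication. The wild type sets the normal timing, and the DMA2-only strain shows the defect you are trying to correct.

6. If the peak stays missing with extra CDC15, digest the cell walls and look again, because the cytometer counts attached cells as one. Cells that fall apart point to a separation problem. Report which steps recover, without blaming BUD4 unless rescue differs between otherwise matched strains with different alleles.

7. If the peak returns normally with extra CDC15 and stays missing in the DMA2-only control, report rescue in your S288C background and build no further strains.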